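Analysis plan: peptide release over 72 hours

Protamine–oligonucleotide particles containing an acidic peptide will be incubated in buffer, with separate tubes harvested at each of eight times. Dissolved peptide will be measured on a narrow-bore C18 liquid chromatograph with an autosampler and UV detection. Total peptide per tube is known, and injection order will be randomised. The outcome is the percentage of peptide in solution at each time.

Release samples are usually read against pure peptide standards, but this assumes that both pass through the instrument equally well. When protamine is low or absent, an acidic peptide can be partly retained and elute in the subsequent run. Losses from standards would exaggerate release, and concentrated late samples could contaminate dilute early ones. A stronger gradient may leave this unchanged. We will therefore supplement all standards and samples equally with protamine.

1. Particles will be removed before supplementation, which could otherwise shift binding. We will start with two 2-hour spins at about 21,000 g and 4 °C, transferring the liquid between spins, and report this delay alongside sampling times.
2. At least four calibration levels will be made in water, each twice independently.
3. Every 190 µL portion of standard or supernatant will receive 10 µL of 1.5 mg/mL protamine, adding 75 µg/mL regardless of what it already contains.
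4. Vials will be inspected for cloudiness. If it appears, we will try acidifying before supplementation and revalidate.
5. Initial conditions will be 0.075% TFA, about 3.5–66.5% acetonitrile over 15 minutes and detection at 215 nm. Protamine must resolve from the peptide. Standards will bracket the sequence.
6. Dissolved peptide (%) will equal 100 × supernatant concentration/total concentration. Standards will be entered at their pre-addition values, cancelling the dilution.

The chosen level rests on qualitative experience with just one peptide and chromatograph, so validation will come first. The highest standard will be injected with and without protamine, with a protamine-only blank after each. Acceptance requires negligible peptide in the blank following the supplemented standard, and constant area from 75 µg/mL to the greatest total protamine anticipated. Failure of either criterion will prompt a larger addition throughout. Recovery will be confirmed by adding known peptide to a release supernatant.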